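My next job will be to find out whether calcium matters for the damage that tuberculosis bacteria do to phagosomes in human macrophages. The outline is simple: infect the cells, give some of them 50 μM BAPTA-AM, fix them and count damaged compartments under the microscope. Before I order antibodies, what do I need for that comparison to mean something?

Above all, I need a marker that still works in the treated cells. My instinct is galectin-8, since it is the more sensitive choice without chelator. But its recruitment depends on a brief, local Ca²⁺ signal at the damaged phagosome, and this dose of BAPTA-AM suppresses that signal. In infected THP-1 and iPSC-derived macrophages, galectin-8 stays away although the membrane is still injured. I could easily mistake an empty channel for intact phagosomes.

Galectin-3 does still arrive, so I'll order antibodies against both and use them on the same coverslips.

For the infection, I'll use MOI 2 with 2 hours of uptake. Then I'll add 50 μM BAPTA-AM, 50 μM EGTA-AM or no chelator, and fix at 2.5 hours post-infection. The slower EGTA-AM gives me a chelated condition in which galectin-8 is still recruited. ΔRD1 bacteria will be my damage-deficient control.

Scoring is where I must be strict. My damage figure will be galectin-3-positive bacterial compartments divided by all bacterial compartments, and I'll ignore galectin-8 when making that call. Could I keep galectin-8 for the untreated cells? No, because then I'd be changing the marker and the treatment together. Could I count anything positive for either? That would bring the same bias back, since compartments marked only by galectin-8 would drop out under BAPTA-AM.

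What does this cost me? Without chelator, galectin-3 marks fewer phagosomes and tends to come later, so I'll miss some damage. It may need larger lesions, though that is only a possible explanation. Nor will I translate more galectin-3 into more leakage, as that relationship is unproven.

As a check, I'll compare the proportion of galectin-3-positive compartments carrying galectin-8 across arms, expecting it to collapse with BAPTA-AM. Should both markers fall, or galectin-3 be too scarce, I'll test leakage directly, starting with preloaded dextran.

So galectin-3 goes in the damage figure, and galectin-8 gets its own panel as a calcium-dependent response.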